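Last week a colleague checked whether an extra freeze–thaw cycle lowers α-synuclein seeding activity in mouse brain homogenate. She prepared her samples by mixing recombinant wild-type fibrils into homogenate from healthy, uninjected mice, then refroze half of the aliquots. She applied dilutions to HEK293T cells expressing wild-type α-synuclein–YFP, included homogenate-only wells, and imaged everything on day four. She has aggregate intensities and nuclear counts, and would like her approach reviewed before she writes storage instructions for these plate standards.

Her choice of reporter is sound, and she can proceed with the ordinary analysis.

Matching the reporter to the seed becomes risky when the seeds have propagated in a living brain. The aggregates that emerge can have different reporter preferences from the starting fibrils, and slow ones may fail to keep pace with dividing cells, although that explanation is tentative. This is why E46K fibrils passaged in E46K mice call for a full-length E46K,A53T reporter.

Her fibrils, however, went straight into homogenate in a tube. The brain material is only their surrounding matrix, and no passage took place. Recombinant wild-type fibrils readily seed a wild-type reporter, so she has no need for a mutant line.

She should first apply one set of image thresholds to all wells and divide each well's total aggregate fluorescence by its cell count. Wells with substantial cell loss should be flagged, because concentrated homogenate can harm the cultures.

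Next, she should take the homogenate-only wells as the background for this reporter and subtract their mean. Plotting the corrected signal against fibril concentration will show the detection limit and the range over which the response rises without saturating.

Within that range, she should find the concentration at which each preparation reaches the same signal. Dividing the concentration for the reference aliquots by that for the refrozen aliquots gives the fraction of activity retained, provided the curves are roughly parallel on a logarithmic concentration axis. Separately handled aliquots should serve as the replicates for estimating uncertainty.

She does not need tissue staining to confirm that aggregates were present, because she added a known amount. Nor does she need to exclude leftover inoculum, since the added fibrils are exactly what she means to measure.

Finally, her instructions should state that they cover these spiked standards. Extending the assay to diseased tissue would require validation with brain independently known to contain aggregates.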